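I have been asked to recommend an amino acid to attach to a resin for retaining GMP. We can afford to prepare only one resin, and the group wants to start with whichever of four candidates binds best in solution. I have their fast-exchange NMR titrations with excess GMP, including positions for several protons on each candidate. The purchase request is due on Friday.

This purchase rests on a ranking that could flip with the proton I choose. I'll fit each to δ = δ₀ + Δδmax·[GMP]/(Kd + [GMP]) and see whether extreme constants trace to tiny or almost straight responses. Unless large, saturating curves conflict and need separate reporting, I'll rank on one jointly fitted Kd per candidate, with the individual values alongside. My winner must stay ahead as I drop each proton in turn; otherwise, I'll offer a shortlist. Since pooling is unvalidated for such pairs, I want another technique to agree before we order.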